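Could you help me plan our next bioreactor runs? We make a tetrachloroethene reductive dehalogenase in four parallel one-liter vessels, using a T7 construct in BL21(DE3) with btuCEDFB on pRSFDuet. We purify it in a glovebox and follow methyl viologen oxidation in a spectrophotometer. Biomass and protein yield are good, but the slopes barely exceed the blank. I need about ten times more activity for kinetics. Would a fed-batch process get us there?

Switch to DH5α, with the dehalogenase under trc, before working on feeding. That pairing can give many times the activity of T7 expression in BL21(DE3). Extra biomass may just give you more protein lacking its cobalamin or iron-sulfur clusters.

Bring the uptake plasmid along. Although DH5α has no T7 polymerase, this high-copy helper can still roughly double cobalt loading and activity, perhaps through leaky transcription.

These expectations rest on very few enzymes, so use your four vessels to check them. Run the trc construct in each host, with either the helper or empty pRSFDuet.

Aerate in rich medium and add 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, cool, sparge with nitrogen, supply iron and cysteine, and induce overnight at 15 °C with 1 mM IPTG. Exclude oxygen thereafter.

Choose the vessel giving the most dechlorinated product per amount of cells, using titanium(III) citrate and methyl viologen. Then purify and measure cobalt per enzyme. If dividing specific activity by that ratio brings the preparations into agreement, loading probably accounts for their differences.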